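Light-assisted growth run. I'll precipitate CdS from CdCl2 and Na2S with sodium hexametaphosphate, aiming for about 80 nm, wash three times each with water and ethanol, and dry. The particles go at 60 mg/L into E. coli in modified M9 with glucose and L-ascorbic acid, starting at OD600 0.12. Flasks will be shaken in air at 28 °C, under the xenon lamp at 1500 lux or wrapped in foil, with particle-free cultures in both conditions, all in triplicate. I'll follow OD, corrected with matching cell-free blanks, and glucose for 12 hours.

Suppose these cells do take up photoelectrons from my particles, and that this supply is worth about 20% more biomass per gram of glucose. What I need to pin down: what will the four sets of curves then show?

The obvious expectation is that only the lit CdS flasks gain, since the extra electrons need both particles and light. The other three sets should run close together.

Could damage from illuminated CdS cancel that gain? In air it can generate reactive oxygen species and photocorrode, and 60 mg/L holds about 0.4 mM cadmium. To matter, a substantial share would have to dissolve and stay available, or peroxide would have to form faster than the cells clear it. However, 1500 lux is dim, roughly 1 to 2% of full sunlight. Ascorbate consumes the holes that drive corrosion, M9 phosphate limits free cadmium, and aerobic E. coli at this density clears a slow peroxide supply well. Washing also removes leftover cadmium salt. A large penalty therefore seems unlikely. Ascorbate is present in every flask, and the matching blanks account for particle scattering.

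I expect the straightforward pattern to hold. Particle-free light, particle-free dark and dark CdS cultures should give similar OD and glucose curves. Lit CdS cultures should gain about 20% more corrected OD for the same glucose consumed, so a control rising from 0.12 to 1.12 would correspond to about 1.32. Glucose need not disappear faster, and if it runs out within 12 hours, the gain will appear as a higher plateau. Plotting OD gained against glucose used should give three overlapping lines and one about 1.2 times as steep.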